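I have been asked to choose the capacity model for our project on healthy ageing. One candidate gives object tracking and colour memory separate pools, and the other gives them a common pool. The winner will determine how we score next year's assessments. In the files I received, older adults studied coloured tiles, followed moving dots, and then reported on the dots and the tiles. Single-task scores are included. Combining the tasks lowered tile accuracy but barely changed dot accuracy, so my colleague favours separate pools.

The choice hangs on that flat dot score, so I need to know whether a common pool could produce it. It could. The tiles had to be held throughout the tracking, and people may have protected the dots and let the colours go. Neither calibration nor reporting the dots first rules this out. Fitting these files could build an accident of trial order into next year's scoring.

I need new trials in which the tasks begin and end together. I'll present tile colours alongside rings on five of ten black dots for about 1.2 seconds, checking that our participants can encode both in that time. Then the rings go, the tiles stay put in white, and the dots move for several seconds, with everything at least 2.5 degrees apart. At the stop, I'll ring one dot and recolour the tiles simultaneously. The dot will be a target half the time, and one colour will be new half the time. Only afterwards will a random prompt request a single answer. Baseline blocks will look identical, with an instruction to ignore one set.

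Easy tasks could also mask a cost, so I'll first tune speed and tile count to 70% correct per person, expecting about 75% after practice. That takes around 50 broad and 50 near-threshold trials per task.

With roughly 250 responses per person for each task and load, I'll fit individual logistic regressions on task, load and their interaction. My costs are logit(single) − logit(dual), where logit(p) = ln[p/(1−p)]. Support for this design comes from few observers, so I'll inspect everyone's direction of effect and look for ceiling baselines.

Two positive costs would count against fully separate pools, though they might reflect shared encoding alone. One would send me back to timing and priority. Until then, I'll leave the model undecided.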